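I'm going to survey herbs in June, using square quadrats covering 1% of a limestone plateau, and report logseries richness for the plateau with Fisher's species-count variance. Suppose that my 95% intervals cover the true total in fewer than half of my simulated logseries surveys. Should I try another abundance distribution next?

Look first at whether your uncertainty depends on your effort. A calculation that never asks how much was observed leaves out the error of inferring the remainder. Your simulated communities are logseries by construction, so you would be discarding a correct model because its intervals were too tight.

At plateau size, Fisher's variance settles near α ln 2, where α measures diversity. Extrapolation from 1% has a standard error roughly three to five times what that implies.

Replace the variance. From s species and n plants, solve s = α ln(1+n/α). With quadrat area a in total and plateau area A, calculate ω = aα/n, S = α ln(1+A/ω), U = S−s, x = a/(a+ω) and X = A/(A+ω). Then Var(S) ≈ U + (U/α−X+x)² × α/(s/α−x). Rerun the simulations with S ± 1.96√Var(S), which should cover the truth about 95% of the time.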